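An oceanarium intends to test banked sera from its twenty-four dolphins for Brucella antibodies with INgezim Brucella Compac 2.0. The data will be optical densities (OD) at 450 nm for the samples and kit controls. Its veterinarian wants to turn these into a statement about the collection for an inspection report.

Blocking reduces colour, so percent inhibition equals 100 × [1 − (sample OD / negative control OD)]. Stronger serum blocks more: livestock dilutions push presumed brucellosis-free zoo dolphins past the 40% cut-off, roughly one in four at 1:5 and one in fifteen at 1:10. Weaker serum blocks less, and 1:40 can conceal infection. Between them, 1:20 sheds the false reactions and keeps culture-positive striped dolphins detectable. With sensitivity so imprecisely known, writing "infection excluded" would overreach. Use 1:20, and describe nonreactors as "seronegative at a provisional 1:20 dilution and 40% cut-off".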